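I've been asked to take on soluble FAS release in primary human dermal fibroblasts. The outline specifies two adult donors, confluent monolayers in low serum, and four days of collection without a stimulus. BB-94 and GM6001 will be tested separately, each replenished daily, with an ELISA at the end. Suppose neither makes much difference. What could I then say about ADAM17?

Two negatives would feel persuasive. But both would come from the same sort of test, a small molecule set against a slow background process in living cells. If that sort of test has a blind spot, repeating it with a similar compound just reproduces the miss.

There is such a blind spot in vascular smooth muscle, where high daily doses of either drug can leave ADAM17-dependent FAS shedding mostly untouched. The evidence is narrow and the cause unknown, so I can't assume that fibroblasts behave alike. Still, I have the same receptor, drugs and timescale, and could end up calling a major contributor irrelevant.

I could report only that release resists these treatments, with ADAM17 still in play. Stable knockdown will have to decide. I'll use two lentiviral shRNAs, because siRNA might fade, and compare release per cell with a non-targeting control, blotting on days zero and four. Alongside, I'll overexpress TIMP-1, TIMP-2 and TIMP-3 individually and watch caspase-3. Selective inhibition by TIMP-3 would fit ADAM17. Weak depletion or disagreeing hairpins will count as inconclusive, and a fall with both will count as dependence.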